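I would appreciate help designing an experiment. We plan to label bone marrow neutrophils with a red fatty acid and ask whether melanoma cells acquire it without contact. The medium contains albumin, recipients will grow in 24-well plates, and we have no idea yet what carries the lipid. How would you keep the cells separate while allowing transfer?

You need to exclude one thing while admitting another whose size you do not know. Any barrier used that way can stop the very thing you are measuring, which then appears absent. Embryologists meet a similar difficulty when whole mouse jaws fail to stain for RNA that thin sections reveal, possibly because probes cannot get through the tissue.

Your obvious separator, a 0.4 µm insert, passes albumin and exosomes but may retain larger vesicles and budded droplets. Used alone, it could persuade you that contact is necessary.

With neutrophil donors, inserts can show nothing while conditioned medium transfers lipid, although the size explanation is unproven. Always use the two together. Keep labeled, washed donors in dye-free medium for about 24 hours, then spin it at 300 × g for five minutes. Retain floating lipid and check that no cells remain. Do not filter, freeze or spin harder. Add 500 µL per well and image at 6 and 24 hours, with the final donor wash as a carryover control. If only the medium gives signal, isolate and image its particles before naming a carrier.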